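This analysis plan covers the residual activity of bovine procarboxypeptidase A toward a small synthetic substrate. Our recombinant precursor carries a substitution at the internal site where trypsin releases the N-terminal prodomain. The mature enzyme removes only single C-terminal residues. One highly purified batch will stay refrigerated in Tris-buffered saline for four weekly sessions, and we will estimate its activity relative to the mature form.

A stored zymogen needs a reversible inhibitor, removed just before assay, when its own active form can cut the activation site, as apparently happens even in K158E urokinase. Carboxypeptidase A only trims C termini and cannot make the internal cut that activates its precursor. Ordinary storage is therefore appropriate.

We will sample the refrigerated stock directly and record initial rates beside a blank and mature enzyme under identical conditions. After subtracting the blank and normalizing to protein concentration, we will report the mean precursor-to-mature activity ratio with its uncertainty across sessions.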